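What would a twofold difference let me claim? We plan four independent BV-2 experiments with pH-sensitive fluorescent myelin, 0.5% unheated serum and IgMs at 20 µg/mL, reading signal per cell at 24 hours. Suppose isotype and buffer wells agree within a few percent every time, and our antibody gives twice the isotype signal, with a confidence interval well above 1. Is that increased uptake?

Best answer: People will ask whether the antibody simply increases cell number, but you are measuring per cell.

Your fold change does rest on a treated reference, and such ratios mislead when that treatment drags the baseline down. Control IgM can do so in day-long myelin assays, making an inactive antibody look like a stimulator. For that to happen, however, the isotype signal has to sit below the buffer signal. In your scenario they coincide, in the same cells, with the same readout and at the same hour.

Antibody/isotype equals antibody/buffer divided by isotype/buffer. With the last term essentially 1, your doubling over isotype is also a doubling over basal uptake. So yes, report the ratios with their intervals, and conclude that the antibody increases uptake and that the control IgM does not share the effect.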